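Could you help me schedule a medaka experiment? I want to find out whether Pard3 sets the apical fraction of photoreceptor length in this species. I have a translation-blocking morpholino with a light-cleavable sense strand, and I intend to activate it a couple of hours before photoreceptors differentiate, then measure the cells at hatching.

Check protein loss before committing to that time. In zebrafish, where differentiation starts near 52 hours, uncaging pard3 morpholino at 30 hours more than halves the apical fraction but costs about half the rods. Uncaging from roughly 42 hours does little, although that rests on anecdote and gives no established lead time for medaka.

Try an early and a late exposure, then stain for Pard3 at intervals beside injected, unirradiated siblings. Choose a time that depletes Pard3 while leaving enough photoreceptors, and trust no negative result without that stain.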